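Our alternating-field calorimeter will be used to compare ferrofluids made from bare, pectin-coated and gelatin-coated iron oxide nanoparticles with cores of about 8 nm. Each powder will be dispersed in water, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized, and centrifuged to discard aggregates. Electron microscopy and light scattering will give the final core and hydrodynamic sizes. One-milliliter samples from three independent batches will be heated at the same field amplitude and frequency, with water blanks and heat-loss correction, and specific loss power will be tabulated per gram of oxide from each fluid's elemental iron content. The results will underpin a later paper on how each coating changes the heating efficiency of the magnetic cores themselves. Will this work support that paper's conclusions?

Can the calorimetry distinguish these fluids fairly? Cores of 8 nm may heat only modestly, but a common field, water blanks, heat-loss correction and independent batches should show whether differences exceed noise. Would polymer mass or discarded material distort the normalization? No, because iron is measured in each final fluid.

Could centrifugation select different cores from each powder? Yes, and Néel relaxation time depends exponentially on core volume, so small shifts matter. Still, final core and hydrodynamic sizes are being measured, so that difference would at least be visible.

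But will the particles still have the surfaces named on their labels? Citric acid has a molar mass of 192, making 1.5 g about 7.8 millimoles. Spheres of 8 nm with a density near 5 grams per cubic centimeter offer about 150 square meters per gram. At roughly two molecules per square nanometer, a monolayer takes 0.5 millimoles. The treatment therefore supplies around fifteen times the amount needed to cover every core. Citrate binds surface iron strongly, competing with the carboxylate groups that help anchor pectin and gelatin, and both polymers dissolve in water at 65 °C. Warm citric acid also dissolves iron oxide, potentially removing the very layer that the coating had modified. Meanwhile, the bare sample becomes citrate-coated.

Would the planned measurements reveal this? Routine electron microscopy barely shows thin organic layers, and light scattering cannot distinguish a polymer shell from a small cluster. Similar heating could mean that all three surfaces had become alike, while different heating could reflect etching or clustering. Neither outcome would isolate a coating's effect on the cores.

Etching also sends me back to the normalization, because the iron removed from the cores has to go somewhere. Citrate keeps it soluble through neutralization, and centrifugation leaves it in the fluid. The assay then counts it as oxide, although dissolved complexes produce essentially no heat. A gram of oxide holds about 13 millimoles of iron, so 7.8 millimoles of citrate could bind over half as one-to-one complexes.

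I cannot calculate how much actually dissolves, but each coating could change the acid's access. If half the iron remained in cores in one fluid and a quarter in another, identical cores would appear to differ twofold in all three batches. Magnetometry can distinguish the contributions, since cores saturate while dissolved iron responds almost linearly with field.

As written, I doubt the work will support the paper. Measure each final fluid frozen, extrapolate its high-field moment to zero field, and divide by a size-appropriate core magnetization, about 50 A·m²/kg. Normalize heating to that magnetic mass, carrying through the uncertainty in the assumed magnetization, and confirm that washed particles retain their polymers.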